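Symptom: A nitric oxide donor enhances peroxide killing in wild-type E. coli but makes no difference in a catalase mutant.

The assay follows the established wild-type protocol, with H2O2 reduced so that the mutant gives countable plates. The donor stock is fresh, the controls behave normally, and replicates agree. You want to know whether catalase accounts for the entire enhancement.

Likely cause: There is too much donor. Low doses already saturate a second sensitizing pathway, respiratory blockade. With no catalase left to inhibit, additional nitric oxide protects against peroxide and can mask that pathway.

Remedy: Try 0.06 mM DEA NONOate with 0.5 mM H2O2, then compare 0.15 and 0.6 mM donor. Sensitization means that the combined surviving fraction is below the product of those for each agent alone. Expect it to fade at the highest dose. These amounts apply to K-12 in LB at pH 8, so titrate both agents under your conditions before excluding other targets.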